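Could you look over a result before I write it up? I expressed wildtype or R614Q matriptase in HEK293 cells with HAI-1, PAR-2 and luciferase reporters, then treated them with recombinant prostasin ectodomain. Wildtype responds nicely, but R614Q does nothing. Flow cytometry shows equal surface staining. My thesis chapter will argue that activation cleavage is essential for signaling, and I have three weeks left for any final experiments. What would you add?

Your prostasin is an ectodomain, so it has no membrane anchor. R614Q can be silent with that reagent and still match wildtype when full-length, active prostasin is coexpressed. Neither equal staining nor the wildtype response excludes this, so hold the claim for now.

In week one, seed 250,000 cells per coated well in 24-well plates. A day later, transfect 100 ng of full-length prostasin alongside 100 ng each of matriptase, HAI-1 and PAR-2, 50 ng of firefly reporter and 20 ng of Renilla. Feed at 18 and 48 hours, starve overnight and read. Add no ectodomain.

Set up wildtype, R614Q, S805A and no matriptase, each with active prostasin, S238A prostasin or vector. Normalize firefly/Renilla to the no-matriptase wells within each prostasin group. Expect clear induction only for wildtype and R614Q with active prostasin.

Spend the remaining weeks repeating this and confirming it with alkaline phosphatase-tagged PAR-2. If R614Q responds, your chapter should say that cleavage is dispensable here. Anchorage would be the probable reason, although dose and duration change too.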